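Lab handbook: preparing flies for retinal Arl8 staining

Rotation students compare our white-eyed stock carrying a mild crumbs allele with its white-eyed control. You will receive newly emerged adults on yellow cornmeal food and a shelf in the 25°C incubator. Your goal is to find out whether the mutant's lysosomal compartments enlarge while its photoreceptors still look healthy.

1. Provide 2,100–2,500 lux at the vials, 12 hours daily, for five days. The defect requires light, so dimming could hide it.
2. Keep nights completely dark. This preserves mutant retinas for ten days and avoids clustering in controls.
3. Confirm that control Arl8 compartments form rows. These appear reliably only with bright days, and the minimum effective brightness is unknown.
4. Check rhabdomeres with phalloidin, and pilot exposure afresh for other mutants. Some degenerate under dimmer cycles, while others show endolysosomal defects in room light.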